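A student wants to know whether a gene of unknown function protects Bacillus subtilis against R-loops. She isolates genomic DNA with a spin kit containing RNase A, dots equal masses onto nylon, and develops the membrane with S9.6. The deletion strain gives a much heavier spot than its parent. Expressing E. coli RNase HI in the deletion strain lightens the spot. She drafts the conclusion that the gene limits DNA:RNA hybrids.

**1. How can such spots arise?**

They form wherever S9.6 finds hybrids or double-stranded RNA, which it binds only about five to six times less tightly. Because RNase A favors single strands, folded RNA can accompany the DNA through a kit and darken a spot unaided.

**2. Does the response to RNase HI justify her conclusion?**

No. In E. coli, the RNA contaminant can itself increase in R-loop-prone cells and diminish with extra RNase HI. R-loops may generate truncated, structured transcripts, although that explanation is unproven. She must test whether her Bacillus samples behave similarly.

**3. Which measurement would justify it?**

She should digest two 300 ng aliquots per sample for three hours at 37°C, one with 2 units of RNase III and one with that plus RNase H. After phenol/chloroform extraction and precipitation, she blots equal amounts together. The second spot should be nearly empty, and the first minus the second is the hybrid signal. Her conclusion is supported if this difference is reproducibly greater in the deletion strain.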